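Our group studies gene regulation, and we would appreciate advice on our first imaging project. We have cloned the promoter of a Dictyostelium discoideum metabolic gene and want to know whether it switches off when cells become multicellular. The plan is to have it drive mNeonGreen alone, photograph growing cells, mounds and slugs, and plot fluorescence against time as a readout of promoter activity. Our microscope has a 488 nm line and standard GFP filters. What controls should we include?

Change the reporter to Achilles before adding controls. Expressed alone, mNeonGreen has an unprotected C-terminus and can lose the bulk of its fluorescence between growth and the slug stage even while its promoter stays active. You could get a convincing shutoff curve for a gene that never shuts off. In a fusion you could try placing a partner after mNeonGreen, but for a standalone reporter Achilles is simpler, and it suits your optics.

Next, make coaA-Achilles as a reference that should label slugs fairly evenly. Because the mNeonGreen effect has not appeared consistently across labs, also make coaA-mNeonGreen in the same backbone to see whether it occurs in your strain.

Photograph both references at fixed settings during growth and in around ten slugs apiece, covering front and rear. After removing background, calculate median slug signal over median growth signal. If mNeonGreen scores far lower, the shared promoter cannot explain the gap.

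Then run your time course with Achilles. Confirm any apparent shutoff by measuring the endogenous transcript, since fluorescent protein can linger after transcription stops.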